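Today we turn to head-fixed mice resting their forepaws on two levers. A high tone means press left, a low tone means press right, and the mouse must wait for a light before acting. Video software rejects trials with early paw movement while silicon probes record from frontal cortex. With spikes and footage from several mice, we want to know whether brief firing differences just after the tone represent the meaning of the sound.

These recordings come from animals that know what to do and are waiting to do it. A mouse may shift the instructed paw slightly, and the software keeps every shift below its limit. Cortex can both command and sense that shift, so a response locked to the tone need not represent the tone.

We therefore ask whether the paws give away the instruction. Take one mouse's accepted trials and measure each paw's position and image brightness relative to values before the tone. Train a linear discriminant to classify left against right in windows spanning tone and delay. Score it on held-out trials, then repeat with shuffled labels to establish chance. Do this for every mouse, and inspect both paws, because only one may move.

Now comes the comparison that matters most. Does the brief tuning appear in mice whose paws reveal nothing? If so, visible paw movement is an unlikely explanation, although muscle tension needs electromyography. If it appears only where paws are informative, call it possibly movement-related. That association alone cannot establish cause.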